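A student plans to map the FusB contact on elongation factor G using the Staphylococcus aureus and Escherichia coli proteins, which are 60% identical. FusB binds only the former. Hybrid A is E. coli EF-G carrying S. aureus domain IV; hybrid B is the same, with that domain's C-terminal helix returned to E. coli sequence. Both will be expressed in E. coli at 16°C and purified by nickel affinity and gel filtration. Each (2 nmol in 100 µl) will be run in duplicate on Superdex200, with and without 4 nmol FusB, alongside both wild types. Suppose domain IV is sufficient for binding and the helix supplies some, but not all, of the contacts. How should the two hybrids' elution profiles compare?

Hybrid A should behave like S. aureus EF-G, eluting earlier with FusB as a complex of roughly 100 kDa, with a corresponding fall in the free FusB peak. Hybrid B should bind more weakly. Loaded at 20 µM with 40 µM FusB, it can form complex that dissociates as the column dilutes it, giving a smaller shift or a trailing peak and more free FusB. E. coli EF-G should not shift.

A misfolded, nonbinding fraction of B could also give an incomplete shift, but the swap would have to disrupt folding while leaving the protein soluble and normal in size. That is unlikely when a helix is replaced by its counterpart from a 60% identical homologue, in a protein that is mostly E. coli sequence already. Expression at 16°C favours folding, preparative gel filtration removes aggregates, and the run without FusB would expose gross structural problems.

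The affinity interpretation holds. Expect matching profiles without FusB and, with it, a full shift for A and a partial one for B, whose size depends on how much binding energy the helix supplies.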